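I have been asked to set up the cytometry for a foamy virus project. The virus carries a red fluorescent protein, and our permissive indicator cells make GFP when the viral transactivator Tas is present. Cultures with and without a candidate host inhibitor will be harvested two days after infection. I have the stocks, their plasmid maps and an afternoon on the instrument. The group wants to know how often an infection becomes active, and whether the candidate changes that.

I need the maps first, because what drives RFP decides what a red cell means. A constitutive promoter can mark silent or defective genomes, whereas Tas has to get started from a weak internal promoter. I should therefore expect roughly a tenth of red cells to be green, however natural half seems for permissive cells. RFP linked to Tas through 2A reveals only cells already making Tas. That suits counting active infections but may undercount infected cells tenfold. Our question needs the constitutive marker.

1. I will pencil in an active share p of 0.1, then measure p and the red fraction f in a low-multiplicity pilot.

2. For k double positives I need N = k/(f × p) cells, and the relative standard error of p is about sqrt((1 − p)/k). If f is 0.02, then 400 events take 200,000 cells and give about 5% error. Assuming half would leave me fivefold short.

3. I will size each condition separately. Should the inhibitor bring p to 0.01 at the same f, that tube needs two million cells.

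4. I will report both red titer and green share. Inhibition of the internal promoter should show mainly in the share with a constitutive marker, but in the titer with a linked one.

5. I will test the indicator with an unrelated vector constitutively expressing linked RFP and Tas. Most red cells should go green, though this may supply more Tas than infection does.

6. To assess integration, I will count drug-resistant colonies from a single-cycle vector with a constitutive resistance gene, including an integrase inhibitor control.

7. To exclude secondary spread, I will confirm that adding the integrase inhibitor at 24 hours leaves the 48-hour result unchanged.

My starting value rests on one construct, cell line and time point, so the pilot overrides it. I won't call red-only cells latent without showing reactivation, since defective genomes or cassette effects would look the same.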